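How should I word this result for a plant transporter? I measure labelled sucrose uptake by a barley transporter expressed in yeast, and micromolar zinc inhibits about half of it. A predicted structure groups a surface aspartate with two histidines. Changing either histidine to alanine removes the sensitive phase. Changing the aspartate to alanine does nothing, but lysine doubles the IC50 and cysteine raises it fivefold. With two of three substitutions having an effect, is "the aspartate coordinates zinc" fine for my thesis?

Best answer: I would write, "The aspartate side chain is unnecessary for inhibition, and its predicted contact is in doubt."

Your mutants are not equal votes. Alanine asks most directly whether the carboxylate is needed. Lysine adds a charge that can act from a distance, and cysteine adds a thiol that may form its own zinc contact. Either can shift an IC50 severalfold from outside the native site. Some sites do tolerate losing a ligand, so investigate as follows.

1. Revisit the prediction, since loops are easily misplaced. In each conformation, note which domain carries each candidate and whether water reaches it.

2. Mutate the alternative candidates to alanine. This is your most useful new experiment. Also try glutamate at the original position to test length. Histidine is bulky and may block surface delivery.

3. Keep only mutants with adequate plasma membrane expression and uptake.

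4. Titrate from submicromolar to millimolar zinc. Include wild type and one of your histidine-to-alanine mutants, which defines background inhibition.

5. Compare a one-component fit with v/v0 = f/(1 + [Zn]/K1) + (1 − f)/(1 + [Zn]/K2). Here v/v0 is uptake relative to the zinc-free control, K1 and K2 are the high- and low-affinity IC50 values, and f is the high-affinity fraction. Report K1 and f, because inhibition can deepen while potency falls. Neither is a binding constant. A single phase could mean a lost site or complete inhibition through it, so compare it with your background curve.

6. Seek a zinc-bound structure and measure each candidate's distance to the metal. If you simulate, leave out imposed zinc bonds at first. Enforced geometry cannot confirm itself, and stability alone does not establish coordination.

Evidence for this caution is thin and results differ among labs, so use steps 2 and 6 to see whether it holds for your protein.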